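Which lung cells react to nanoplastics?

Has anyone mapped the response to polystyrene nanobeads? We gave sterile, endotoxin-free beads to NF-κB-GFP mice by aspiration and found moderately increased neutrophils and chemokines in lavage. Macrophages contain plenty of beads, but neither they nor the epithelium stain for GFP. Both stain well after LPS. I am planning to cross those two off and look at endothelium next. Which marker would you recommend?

**Best answer:** Keep both candidates. Mild sterile particles can inflame a lung while GFP staining stays blank throughout, however good the LPS control looks. The evidence is limited and comes from carbon, so test your beads directly.

Isolate type II cells and sort macrophages away from neutrophils at the transcriptional peak, sampling macrophages earlier too. Run qPCR for Cxcl1, Cxcl5, Tnf, Il1b and Nfkbia, calculating 2^(−ΔΔCt) against the same cells from vehicle mice. Several targets rising across four or more independent preparations identify a responder without any GFP. Bead uptake alone does not.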